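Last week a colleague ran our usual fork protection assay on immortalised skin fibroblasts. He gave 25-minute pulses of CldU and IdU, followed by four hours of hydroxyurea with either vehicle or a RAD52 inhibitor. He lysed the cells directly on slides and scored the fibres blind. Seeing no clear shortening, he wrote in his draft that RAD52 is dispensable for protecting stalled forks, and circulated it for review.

Digest the permeabilised cells with S1 nuclease before spreading, using 20 U/mL at 37°C for half an hour. Direct lysis cannot justify the draft's claim, because a fork stripped of one nascent strand still stains along the other. S1 clears away that remnant.

He should rerun both treatments with and without enzyme, adding 50 µM mirin to parallel cultures to block MRE11. Extra shortening with the inhibitor, seen only after S1 and relieved by mirin, would argue against his conclusion. The precedent is slim, so his own repeats must settle it.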